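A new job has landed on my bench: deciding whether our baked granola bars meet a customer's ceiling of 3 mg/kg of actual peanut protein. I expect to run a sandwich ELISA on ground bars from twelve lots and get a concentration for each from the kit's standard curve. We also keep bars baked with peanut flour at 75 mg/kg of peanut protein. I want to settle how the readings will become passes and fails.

Normally I'd divide by the concentrated bar's recovery, but that assumes traces are recovered equally well. With Morinaga's egg ELISA on wheat cookies, that assumption halves trace results. For peanut bars, I need to check.

I'll dose a batch before baking to give 3 mg/kg in the finished bars, then assay three separate extractions beside the concentrated bar and a blank. If the recoveries agree precisely enough to exclude a gap that would alter a verdict, the factor stays. If trace recovery is clearly lower, I'll confirm with a fresh premix, then calibrate around 3 mg/kg.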